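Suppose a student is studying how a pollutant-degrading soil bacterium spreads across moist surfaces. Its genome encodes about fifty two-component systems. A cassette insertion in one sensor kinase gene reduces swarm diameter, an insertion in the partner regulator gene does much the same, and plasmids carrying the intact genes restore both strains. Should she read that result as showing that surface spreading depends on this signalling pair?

A mutant's swarm diameter arises from everything its construction changed. An insertion removes the pair's normal function, but it also introduces a cassette and can leave one protein without its partner.

Let P be the parent's diameter and L the reduction due to losing the function. Let a and b stand for any other effects in the two mutants, whatever their causes. As simple bookkeeping:

Kinase mutant diameter = P − L − a.

Regulator mutant diameter = P − L − b.

Matching diameters show only that a and b are similar, and L could still be zero. Rescue doesn't isolate L either, because it restores function and partnership at once. A strain disrupted in both genes supplies the missing test. It lacks the function and has no leftover partner, so if it swarms normally, swarming can proceed without the pair.

Impaired singles with a vigorous double do occur for Burkholderia BprRS, possibly through cross-talk or construct effects. For this soil isolate that is only a risk, which she should check as follows.

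1. Choose the smallest meaningful defect, d, in advance.
2. Assay two independent double mutants beside both singles and the parent, before the plates fill.
3. Calculate a confidence interval for parent minus double, and call the double normal only if the upper limit is below d.
4. If values are intermediate or isolates conflict, add replicates and look for secondary mutations. If cassette effects seem likely, try unmarked in-frame deletions first.
5. Complement impaired strains under selection, with empty-vector controls.
6. If only the singles are impaired, see whether each gene alone recreates the defect in the double before blaming a lone protein.

She should conclude that spreading requires the pair if the double is impaired and both genes together rescue it. If the double matches the parent, she should call the pair dispensable under these conditions.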